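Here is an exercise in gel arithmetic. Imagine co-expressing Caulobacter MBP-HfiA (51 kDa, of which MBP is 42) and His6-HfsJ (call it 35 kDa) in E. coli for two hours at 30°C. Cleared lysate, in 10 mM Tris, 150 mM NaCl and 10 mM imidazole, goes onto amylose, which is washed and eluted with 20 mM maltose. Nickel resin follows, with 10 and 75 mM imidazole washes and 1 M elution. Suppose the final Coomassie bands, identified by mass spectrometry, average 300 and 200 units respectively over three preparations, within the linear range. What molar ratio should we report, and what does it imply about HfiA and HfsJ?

Coomassie intensity is approximately proportional to protein mass, so each band must be divided by the mass of the whole polypeptide. MBP binds dye too, making 51 kDa the correct divisor for the fusion. MBP-HfiA gives 300/51, or about 5.9, and His6-HfsJ gives 200/35, or about 5.7. Their ratio is 1.03. Dye binding varies with composition, often by a few tens of percent as a rough guide, but disguising a 2:1 ratio would take a twofold difference, which is unlikely.

The proteins might have co-purified by sticking independently to the resins. However, free HfsJ would have to survive washing on amylose and then emerge with maltose, while free MBP-HfiA would have to remain on nickel through 75 mM imidazole. Traces can do this, but two separate carryovers yielding substantial, nearly equimolar bands are improbable.

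HfsJ might instead bind MBP, which makes up most of the fusion and would carry it through both columns. MBP can associate with poorly folded proteins, but its share of the mass is not a measure of its likelihood of binding. It would have to hold a separate protein through two rounds of washing, at about one copy each, which is unusual for this tag. Co-expressing His6-HfsJ with MBP alone would test that directly, and little HfsJ would be expected in the amylose eluate.

The ratio to report is approximately 1:1, supporting a stable and probably direct association between HfiA and HfsJ that needs no other Caulobacter protein. It describes the material selected by both tags, since unpartnered protein has been discarded. It therefore gives neither the affinity nor the fraction bound in cells, and distinguishing a heterodimer from a 2:2 or larger assembly would require a native mass measurement.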